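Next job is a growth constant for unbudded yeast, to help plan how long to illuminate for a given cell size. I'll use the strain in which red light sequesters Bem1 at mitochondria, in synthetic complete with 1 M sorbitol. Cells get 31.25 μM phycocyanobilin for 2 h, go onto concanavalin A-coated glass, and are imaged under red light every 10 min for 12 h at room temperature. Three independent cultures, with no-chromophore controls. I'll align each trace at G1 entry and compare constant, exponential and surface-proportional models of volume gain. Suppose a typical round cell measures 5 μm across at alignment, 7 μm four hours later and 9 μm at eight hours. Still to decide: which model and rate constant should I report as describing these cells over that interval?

Let's follow one cell. It takes up chromophore, settles onto glass, finishes any division under way, and then swells because it cannot polarize. Sorbitol supports its wall throughout. Cooling to room temperature might disturb its early growth, but that should be brief against eight hours, and we see the same 2 μm gain in both intervals.

Could it slip through Start and copy its DNA? It could, since blocking polarity need not block S phase, although the morphogenesis checkpoint should delay mitosis and restrain further rounds. Extra genomes might help sustain growth, but that would affect our explanation of the curve without changing the measured sizes. We are calibrating this same strain under these conditions, so we need only avoid claiming that it stays in G1.

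Now we convert the diameters to volumes of about 65, 180 and 382 μm³. The gains are 114 and 202 μm³, so constant gain fails. The fold increases are 2.74 and 2.13, so a single exponential fits poorly too. If dV/dt = kA, then for a sphere dr/dt = k, and diameter rises linearly, exactly as we see.

We should report surface-proportional growth with k = 0.25 μm/h, meaning 0.25 μm³ per μm² of surface per hour, or a diameter gain of 0.5 μm/h. For planning, the time after G1 entry is (target diameter − 5 μm) divided by 0.5 μm/h, so 8 μm takes six hours, plus any wait between light onset and G1 entry. This applies from 5 to 9 μm in this medium at room temperature.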